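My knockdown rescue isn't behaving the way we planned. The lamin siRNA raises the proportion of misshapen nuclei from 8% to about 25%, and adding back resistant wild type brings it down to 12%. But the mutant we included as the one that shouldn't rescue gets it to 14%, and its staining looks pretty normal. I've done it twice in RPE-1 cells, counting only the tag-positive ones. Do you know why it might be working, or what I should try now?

Most likely the mutant retains enough function to rescue, especially if overexpressed. Its normal staining fits that, and 12% versus 14% from two experiments is no evidence of a difference.

- Excess protein may mask a partial defect. Split your existing cells into thirds by tag intensity and compare constructs in the dimmest group. Then aim for endogenous levels, checked by blot, with less DNA or an inducible vector.

- Residual lamin may help the mutant assemble. Check that knockdown reaches about 90% in the rescue samples themselves, and use a knockout if it doesn't.

- Counting tag-positive cells may create an apparent rescue by selecting healthier cells or ones with weaker knockdown. Compare with tag-only transfectants scored the same way. If those also give about 14%, neither rescue is established.

- The mutation may affect something other than resting shape. Try nuclear rupture under confinement, or the interaction it is supposed to disrupt.

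I'd do the intensity analysis and resequence the mutant prep now. Then run three repeats with tag alone, wild type, your mutant and an assembly-defective rod deletion, scoring at least 200 cells each blind. If the controls fail to rescue and your mutant still works at endogenous levels, accept that it supports nuclear shape and use the deletion as your negative control. If it is a B-type lamin, its farnesyl anchor might give a normal rim despite poor assembly, so before concluding that it assembles normally, compare mutant and wild-type localisation with the CaaX cysteine changed to serine in both.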